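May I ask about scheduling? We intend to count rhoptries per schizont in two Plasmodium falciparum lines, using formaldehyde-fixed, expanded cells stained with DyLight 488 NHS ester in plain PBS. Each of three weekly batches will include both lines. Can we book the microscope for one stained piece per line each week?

Week-to-week variation need not confound the comparison, because every batch contains both lines.

One piece is enough only if it shows your target, and a general stain's emphasis can depend on what it is dissolved in. Here, a study of boundaries would need 3% BSA in the dye solution, which outlines red cell, parasite and nuclear membranes and lets you sharpen nuclei by subtraction from DAPI. Plain PBS would serve that purpose poorly.

Your targets, though, are rhoptries, and these protein-dense organelles are just what plain PBS highlights. Book the three sessions, image both lines with matching settings, and count through complete stacks. One piece per line, stained in plain PBS, is the right preparation.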